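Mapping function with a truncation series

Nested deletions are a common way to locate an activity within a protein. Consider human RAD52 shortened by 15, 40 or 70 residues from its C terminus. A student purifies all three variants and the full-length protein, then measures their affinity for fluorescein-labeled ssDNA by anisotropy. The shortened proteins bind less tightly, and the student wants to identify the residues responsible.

The usual approach assigns each affinity loss to missing DNA contacts, overlooking that truncation can also shift RAD52 from open toward closed rings. Closed rings can have roughly one tenth the affinity, despite matching by SDS-PAGE, intact mass and circular dichroism.

Such mixtures are not found in every laboratory, so examine each preparation. Resolve it with a salt gradient on a high-resolution cation exchanger, where open rings emerge first, and verify the peaks by electron microscopy. Then remeasure affinity, open against open. Losses that disappear point to residues controlling ring opening.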